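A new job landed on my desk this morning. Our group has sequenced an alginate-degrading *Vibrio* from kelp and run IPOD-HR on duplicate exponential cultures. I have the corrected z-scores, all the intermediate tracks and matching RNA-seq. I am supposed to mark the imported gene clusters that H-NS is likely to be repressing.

Marking only high scores could give me convincing silent domains while missing the imports. In *V. cholerae*, high domains lean toward GC-richer metabolic genes, and AT-rich acquisitions overlapping H-NS are often depleted from the interphase.

I'll therefore call domains, flip the scores, reset the percentile thresholds and call again, keeping both sets. Each trough must show low expression and appear in IPOD versus input before polymerase subtraction, which can manufacture dips. AT-rich troughs will be my leading candidates, though this isolate still needs ChIP or deletion evidence.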